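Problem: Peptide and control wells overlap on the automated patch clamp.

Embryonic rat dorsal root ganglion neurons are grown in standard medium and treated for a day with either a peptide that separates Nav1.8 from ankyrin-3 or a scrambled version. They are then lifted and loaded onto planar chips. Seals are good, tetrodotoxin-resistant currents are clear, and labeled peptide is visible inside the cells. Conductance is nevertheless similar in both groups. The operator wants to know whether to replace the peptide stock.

Likely cause: The neurons are at rest. Breaking this interaction measurably lowers conductance in sensitized or injured cells, probably because ankyrin protects newly delivered surface channels from endocytosis. Resting cells can make good peptide look inert on any recording platform, however many wells you fill.

Remedy: Keep the stock and repeat the run with stimulation.

1. Pretreat with peptide or scramble for 24 hours, at a dose that stimulated cells tolerate.
2. Lift the cells, then give them 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before loading. Prepare each chip's cells separately, because the effect may fade while they wait.
3. Put both stimulated groups on every chip, along with a few unstimulated wells of each.
4. Verify that stimulation raises conductance in scramble wells. Total sodium conductance, measured before adding tetrodotoxin, shows this most clearly.
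5. Compare the stimulated groups in 500 nM tetrodotoxin, adjusting for culture.

Expect a partial reduction, perhaps a third. Supporting evidence is limited, so use step 4 to validate your platform. If that check fails, the run cannot condemn the stock.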